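Anyone measuring binding by flow cytometry would expect a clean negative control to clear the buffer of suspicion. Yet I read that abundant albumin can boost the signal from real binders, possibly by crowding, while non-binders stay dark. My general note is that a plentiful additive can alter a process without the routine control showing it.

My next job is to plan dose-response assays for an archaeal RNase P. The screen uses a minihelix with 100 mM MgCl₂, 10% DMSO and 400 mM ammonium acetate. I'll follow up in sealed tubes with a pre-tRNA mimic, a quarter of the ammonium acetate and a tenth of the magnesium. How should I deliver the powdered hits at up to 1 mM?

Those doses mean a lot of vehicle, enough for faint chemical effects to accumulate. With 10 mM stocks in the screening solvent, 10% DMSO would be my albumin. The match is imperfect, since I suspect lost signal, and the control I need is one without solvent. Normalising to vehicle would label a crippled reaction fully active.

Bacterial RNase P can bear 30% DMSO with a minihelix in high magnesium and salt, but only about 2% with the mimic at lower levels. That may not hold for archaea, so I'll titrate 0–10% in my exact follow-up mixture before making stocks. If rates fall at the level I need, I'll try the powders in PEG 200, check solubility, and titrate that against solvent-free tubes too.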